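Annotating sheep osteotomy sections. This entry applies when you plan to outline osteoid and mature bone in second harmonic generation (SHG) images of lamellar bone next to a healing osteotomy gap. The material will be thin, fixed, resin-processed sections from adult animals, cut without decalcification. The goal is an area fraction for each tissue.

1. Do not assign tissue by brightness. Deep osteoid can outshine mature bone despite having far fewer fibrils.
2. Map mineral on a few of the sections imaged by SHG. Neighboring sections differ too much to substitute.
3. Overlay each pair using internal landmarks. Outlines mislead, since high-energy backscatter leaves osteoid invisible.
4. Look for SHG beyond the mineral. Deep osteoid carries it roughly 8 µm farther.
5. If you find that overhang, make labeling from the mineral map your first approach, and accept only mineralized matrix as bone.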